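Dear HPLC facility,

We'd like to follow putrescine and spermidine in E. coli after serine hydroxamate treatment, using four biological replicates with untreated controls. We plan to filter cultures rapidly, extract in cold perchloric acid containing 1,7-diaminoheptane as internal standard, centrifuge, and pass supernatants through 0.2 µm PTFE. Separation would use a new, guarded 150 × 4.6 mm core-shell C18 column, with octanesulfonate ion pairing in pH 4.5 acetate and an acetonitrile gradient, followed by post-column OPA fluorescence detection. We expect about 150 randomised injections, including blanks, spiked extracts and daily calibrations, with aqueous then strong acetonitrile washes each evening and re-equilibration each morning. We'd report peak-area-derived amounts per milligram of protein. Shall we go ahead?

My first question is whether an extract injected late in the series will behave like the standards used to quantify it. Octanesulfonate equilibrates slowly with C18, and strong acetonitrile washes strip some of it away, so retention could shift between days. However, you re-equilibrate and calibrate daily, and randomisation keeps residual drift from tracking treatment. Washing with aqueous solvent first limits salt precipitation, while pH 4.5 and about 150 filtered injections are mild conditions for a guarded column.

I also ask whether diaminoheptane can stand in for both analytes. Its OPA response differs from theirs, but calibrating each compound accounts for that. Spermidine binds nucleic acids more tightly, so its recovery could vary when treatment changes RNA content, yet perchloric acid disrupts that binding and leaves the polyamines soluble. Because derivatisation follows separation, each compound gets a fixed reaction time largely free of competing amines, and unstable adducts never wait in the autosampler. Your spiked extracts should expose any substantial matrix effect.

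Serine hydroxamate itself deserves a thought, since it has a primary amine and appears only in treated samples. It is small, polar and weakly charged, though, so it should elute well before these multiply charged amines. Acetylated polyamines carry less charge than their parents and should also separate. I would expect little binding of any of these cations to PTFE in strong acid.

That leaves the denominator. Treatment slows protein synthesis while the controls keep growing, so more polyamine per milligram of protein need not mean faster synthesis or a higher intracellular concentration. The ratio is still a valid measurement, and it is all you propose to report.

I would go ahead as planned. I am fairly confident that the risk of an analytical artefact imitating a treatment effect is low, and your existing controls address the plausible sources.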